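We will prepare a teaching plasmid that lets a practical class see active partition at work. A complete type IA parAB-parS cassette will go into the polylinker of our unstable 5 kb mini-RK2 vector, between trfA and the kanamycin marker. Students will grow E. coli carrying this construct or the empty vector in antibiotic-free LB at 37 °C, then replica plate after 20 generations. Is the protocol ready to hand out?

Comments: The insert encodes a protein that travels along DNA, and it will sit beside genes that the vector cannot do without. Proteins that spread from a loading site can shut down whatever they cover, and on a small molecule almost everything is within reach.

Here ParB loads at parS and can move several kilobases, enough to reach trfA and the marker. Silencing them could cancel the benefit of partition. The class would see both plasmids disappear and conclude that a working cassette does nothing.

Fence the cassette with lac operators and supply extra LacI, which probably blocks ParB when bound. Operators alone are insufficient, and the extra repressor can make the difference between most cells losing the plasmid and most keeping it. The evidence covers few conditions, so try it before term.

1. Place one symmetric, high-affinity lac operator on each side of the whole cassette, including parS.
2. Keep the origin, trfA and the marker outside them.
3. Put lacIq on the backbone of both the construct and its empty control.
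4. Leave IPTG and other lac inducers out of the class media.
5. Confirm that by 20 generations the control is largely lost while the construct persists.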